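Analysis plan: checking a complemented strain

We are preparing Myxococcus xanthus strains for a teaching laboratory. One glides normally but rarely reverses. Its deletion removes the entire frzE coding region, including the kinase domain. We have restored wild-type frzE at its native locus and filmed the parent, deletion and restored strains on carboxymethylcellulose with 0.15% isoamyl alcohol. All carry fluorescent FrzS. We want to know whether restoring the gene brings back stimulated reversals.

We will compare the three strains directly at the chosen dose and interpret the deletion's low rate as loss of signaling. Scarce reversals can reflect excessive signal when a working kinase has lost its brake and is strongly stimulated, as in mutants affecting only the FrzE receiver. Here the kinase itself is gone, so that explanation does not apply. Neither a full titration nor an amplifier deletion is needed for this question.

We will analyze cells imaged about every 15 seconds for at least 10 minutes. A direction change will count only when FrzS switches poles, since stick-slip movements would otherwise inflate the deletion strain's rate. For each independent culture, frequency will be the number of verified reversals divided by total tracked time.

We will report the restored strain's difference from each of the other strains, with confidence intervals based on cultures as replicates. A rate clearly above the deletion and close to the parent will indicate successful complementation under these conditions. If the rate stays low, we will check the restored sequence and its expression.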